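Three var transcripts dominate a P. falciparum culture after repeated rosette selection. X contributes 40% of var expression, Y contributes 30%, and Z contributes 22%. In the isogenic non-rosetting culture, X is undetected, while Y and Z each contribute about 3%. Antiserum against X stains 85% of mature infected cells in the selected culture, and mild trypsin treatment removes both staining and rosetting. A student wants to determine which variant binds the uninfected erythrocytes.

1. Which variants remain candidates?

All three remain, because each is abundant and enriched. Low expression in the non-rosetting culture eliminates neither Y nor Z.

2. Why doesn't the staining settle it?

X might share cells with the adhesin and be selected as a passenger. Such co-display rests on few observations, but two-color staining can test for it.

3. What experiment decides?

Produce all three NTS-DBLα domains together, measure erythrocyte binding, and compare their antibodies for staining and rosette disruption. Agreement identifies the adhesin, while failure in both functional assays suggests a passenger.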